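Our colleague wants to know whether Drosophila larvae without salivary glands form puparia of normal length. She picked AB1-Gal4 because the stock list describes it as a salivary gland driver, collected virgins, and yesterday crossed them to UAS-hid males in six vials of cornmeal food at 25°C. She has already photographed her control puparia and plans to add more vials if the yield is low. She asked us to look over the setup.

She should replace the driver, since extra vials are unlikely to help. AB1, like C147, T155 and 34B, leaves no surviving larvae with UAS-hid, probably through expression in vital tissues. She should cross GawB-derived hsp70-Gal4 to UAS-hid with UAS-nuclear-GFP and give no heat shock. This driver is constitutively active in larval salivary glands, so it removes them while permitting pupariation. Rearing should be at 25°C, always below 30°C, on fresh, moist yeast paste. Survival rates are unmeasured, so she should check her yield and confirm gland loss against reporter-only controls.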